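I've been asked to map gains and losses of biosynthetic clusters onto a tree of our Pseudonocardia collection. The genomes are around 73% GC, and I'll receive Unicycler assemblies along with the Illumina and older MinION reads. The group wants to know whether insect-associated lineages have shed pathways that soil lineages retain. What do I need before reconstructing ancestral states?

I should reassemble every strain from its long reads alone before scoring losses. Hybrids built on short reads can miss entire clusters at this GC content, and my tree would turn those omissions into evolutionary events. Other labs' findings conflict, so I need to see how our strains behave.

I'll use Canu, ideally at 70×, polish with Pilon, and align each result to its hybrid as DNA. I'll code a zero only where both assemblies agree with raw long reads mapped to a carrier relative, and enter unresolved clusters as missing data.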